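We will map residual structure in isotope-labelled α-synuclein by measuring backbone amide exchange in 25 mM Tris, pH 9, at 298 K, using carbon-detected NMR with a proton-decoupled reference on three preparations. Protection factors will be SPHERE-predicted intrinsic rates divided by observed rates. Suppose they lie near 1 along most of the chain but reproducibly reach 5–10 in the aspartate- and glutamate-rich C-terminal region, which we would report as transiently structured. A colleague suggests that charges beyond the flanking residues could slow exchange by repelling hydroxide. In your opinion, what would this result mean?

This result would not establish transient structure. Your colleague's mechanism could account for the whole effect, and I think it is the more likely explanation.

At pH 9, exchange is catalysed by hydroxide, so each rate depends on the hydroxide concentration at that amide. SPHERE corrects for the immediately neighbouring side chains using small model compounds, but it ignores the field from the rest of the chain. Any slowing from that field will appear as protection.

The question is whether the field is large enough here. A factor of 5–10 requires a local potential of roughly −40 to −60 mV. The last 40 or so residues carry about 15 carboxylates, and your buffer screens them poorly. Only about a tenth of the Tris is charged at pH 9, so without added salt the ionic strength is roughly 3 mM and the screening length is 5–6 nm, comparable to the size of the whole tail. A potential of that magnitude is therefore quite plausible in a fully disordered chain, exactly where you see the slowing. Three preparations and the decoupled reference would all share this effect.

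Repeat the measurements at several salt concentrations up to about 0.5 M, checking pH and aggregation. Electrostatic protection should fall towards 1. Because salt can also change conformation, compare secondary carbon chemical shifts across the series. Until there is independent structural evidence, report slowed C-terminal exchange consistent with local hydroxide depletion.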